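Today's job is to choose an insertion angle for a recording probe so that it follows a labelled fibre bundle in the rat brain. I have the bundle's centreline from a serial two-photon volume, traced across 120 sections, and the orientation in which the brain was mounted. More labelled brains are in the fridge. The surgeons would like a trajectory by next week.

The trajectory inherits any false tilt. Planes can match their neighbours while creeping a few hundred microns overall, though our instrument's drift needs measuring. This tracing alone cannot separate creep from anatomy.

I'll embed another brain among 90 μm fluorescent spherical beads and cut at 15 μm. Each bead's centre should stay put across sections, so its displacement measures the difference between plane offsets. I'll solve for all offsets together by uncertainty-weighted least squares, fixing one at zero, and subtract them from the new centreline before giving the surgeons an angle.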